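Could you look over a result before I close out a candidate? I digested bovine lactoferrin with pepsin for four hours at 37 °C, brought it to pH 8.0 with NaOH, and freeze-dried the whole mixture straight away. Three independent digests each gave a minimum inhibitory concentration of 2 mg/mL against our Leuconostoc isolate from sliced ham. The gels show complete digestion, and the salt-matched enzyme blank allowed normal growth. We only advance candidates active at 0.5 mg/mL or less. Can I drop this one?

Yes, you can drop it for this target. A weak result deserves a retest when pepsin has been inactivated by heat, which can leave a lactoferrin digest about twentyfold less potent than stopping at pH 8.0. Although the peptide lactoferricin withstands heating, the mixture may rely on other components that do not.

You raised the pH and went directly to freeze-drying, so that loss cannot explain your result. Record 2 mg/mL with your inhibition endpoint, note that it misses the cut-off fourfold, and move to the next candidate.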